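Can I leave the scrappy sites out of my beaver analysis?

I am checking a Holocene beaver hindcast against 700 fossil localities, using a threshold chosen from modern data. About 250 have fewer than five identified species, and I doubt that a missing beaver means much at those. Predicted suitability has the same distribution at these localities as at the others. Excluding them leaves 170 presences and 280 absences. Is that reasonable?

Yes, apply your five-species minimum and score the remaining 450 localities as usual. A very short list can easily omit an animal that lived there, so those absences are your weakest data.

This kind of exclusion causes trouble when richer localities, including ones without the target, sit disproportionately where the model predicts good habitat. Cutting the poor ones then removes easy correct absences, and specificity, AUC and the true skill statistic can drop while sensitivity goes up. You say that suitability is distributed alike in both groups, so your cut does not shift the test towards favourable places. Cleaner absences may well improve specificity, although no gain is guaranteed.

For sensitivity, divide the number of beaver localities predicted suitable by 170. For specificity, divide the number of non-beaver localities predicted unsuitable by 280. Their sum minus one is the true skill statistic, and AUC comes from the continuous predictions. State the cutoff, both counts and the prevalence of about 0.38, and bear in mind that a longer list can still overlook a beaver.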